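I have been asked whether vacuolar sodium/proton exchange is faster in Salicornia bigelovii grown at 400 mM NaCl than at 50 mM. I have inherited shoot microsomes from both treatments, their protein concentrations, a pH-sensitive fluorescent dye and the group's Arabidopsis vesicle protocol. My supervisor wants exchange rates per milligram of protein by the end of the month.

My rates will only describe the vacuole if I collect the right vesicles. The inherited protocol takes whatever floats on 22% sucrose, but this plant's tonoplast bands at around 26–31% (1.11–1.13 g/mL). I would discard most of it and compare two possibly unrepresentative remnants.

That range is only an estimate, so I will measure it for both treatments. I'll spin each on a continuous 20–45% (w/w) gradient at 100,000 × g for 14 hours at 4°C, keeping EDTA and magnesium identical. Then I'll take twelve fractions, read their sucrose by refractometry, and blot for V-ATPase, plasma membrane H⁺-ATPase and PsbA. I also need endoplasmic reticulum and mitochondrial markers, since unequal contamination would distort rates per milligram.

Once I know which fractions hold most of the V-ATPase, I can pour steps on either side of that density and harvest the interface. I must avoid carbonate and urea, which would ruin transport.

Blots cannot establish pumping, so before adding sodium I want to see bafilomycin-sensitive quenching that ammonium reverses.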